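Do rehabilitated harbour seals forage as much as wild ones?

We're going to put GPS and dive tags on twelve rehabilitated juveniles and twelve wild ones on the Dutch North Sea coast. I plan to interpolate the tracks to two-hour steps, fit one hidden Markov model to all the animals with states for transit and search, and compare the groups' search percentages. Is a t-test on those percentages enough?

Most people would start with that model and test, but the percentages need attention first. With only one search state, intermediate movement has no state of its own, so some slow, winding swimming is counted as transit. Allowing a second raises harbour seals' labelled search by roughly a sixth. Some animals gain almost nothing and others over 40%, so you can't apply a flat correction or assume the difference cancels between groups.

Fit a second pooled model with three movement states. In order of increasing step length and directional persistence, call them focused search, broad search and transit. Calculate each juvenile's search share under both models, map the intervals that change label, and run your group comparison on each set of shares. Without video or accelerometer confirmation, describe both kinds of search as putative foraging.

If your conclusion about rehabilitation holds, keep two states. If it changes and the relabelled stretches are slow and winding, use three, giving focused and broad search separately. If those stretches don't resemble search, or you can't inspect them, present both budgets.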